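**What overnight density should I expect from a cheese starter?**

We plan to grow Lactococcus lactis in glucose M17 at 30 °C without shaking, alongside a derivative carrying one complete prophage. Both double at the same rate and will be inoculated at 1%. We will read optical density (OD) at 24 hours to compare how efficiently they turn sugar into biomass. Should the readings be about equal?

**Best answer**

You are forecasting an endpoint from early growth, although one strain houses something able to destroy it. A passenger that stays quiet during rapid division may become active when conditions change. The last reading then records what grew minus what was lost, and the doubling time gives no warning.

Your passenger is the prophage, and the change is the end of growth. If it starts lysing cells then, the derivative will read low, and you could call it inefficient when it had made just as much biomass.

For your Lactococcus that is only a suspicion, but it has a basis. E. coli K-12 carrying the O104:H4 outbreak Stx2a phage or a close relative can keep pace with its parent in plain LB, then fall early in stationary phase to roughly 10-30% of the parent's final OD. The cause is probably prophage induction, with no inducer added. Yet lysogens of another Stx2a phage, 933W, can release no detectable phage uninduced, so you cannot borrow those percentages.

Record a full 24-hour pilot curve and calculate the fractional loss, 1 − final OD/peak OD. In each medium you use, measure a phage gene against a chromosomal gene by qPCR, in both the exponential starter and the final whole culture. If OD falls and that ratio rises steeply, treat induction as the likely explanation before invoking sugar metabolism.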